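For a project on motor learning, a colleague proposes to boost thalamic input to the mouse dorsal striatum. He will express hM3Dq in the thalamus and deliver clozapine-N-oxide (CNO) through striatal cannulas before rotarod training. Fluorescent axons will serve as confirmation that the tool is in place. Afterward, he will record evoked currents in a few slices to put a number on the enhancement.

The main weakness is that enhancement is assumed until the cohort is already spent. Fluorescence shows only expression. At rat ventromedial prefrontal inputs to the basolateral amygdala in slices, applying CNO to hM3Dq terminals can lower evoked currents by approximately a third. Results are mixed between labs, and a mouse thalamic synapse may behave differently, so this is a reason to measure the direction before training begins.

I recommend the following pilot.

1. Inject one group with hM3Dq plus channelrhodopsin and another with channelrhodopsin only, then wait about six weeks.
2. Prepare striatal slices containing no thalamic cell bodies. Interleave the groups and match their timing exactly, since a response that fades with time can resemble a drug effect.
3. With picrotoxin present, clamp cells at −70 mV and set a submaximal response of roughly 100 pA. Give two light pulses 50 ms apart every 30 seconds.
4. After five steady baseline minutes, introduce 10 μM CNO. Use the mean of the final five minutes to calculate 100 × (CNO − baseline)/baseline.
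5. Divide the second current by the first. A ratio that climbs as the first current drops points toward reduced release.
6. If the receptor-free slices also change, repeat with vehicle alone to tell rundown from an off-target drug action.

The pilot passes only if currents increase in the hM3Dq group alone. A flat or falling response makes optogenetic terminal stimulation the first thing to try, with activation of retrogradely targeted cell bodies in reserve. Both require validation and may engage collaterals.

Even a pass needs checking in vivo. The behavioral design should include CNO and vehicle in mice with and without the receptor, plus a separate measure of locomotion.

My recommendation is to hold the rotarod cohort and run the slices first.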